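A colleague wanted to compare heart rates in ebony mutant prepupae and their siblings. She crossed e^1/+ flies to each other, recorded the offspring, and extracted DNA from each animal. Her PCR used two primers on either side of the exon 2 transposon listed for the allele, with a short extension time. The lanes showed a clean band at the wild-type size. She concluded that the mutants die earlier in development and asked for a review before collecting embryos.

The gel does not support lethality, because the assay was never shown to recognize a mutant. Some e^1 stocks amplify at normal size across the annotated insertion, so her mutants are probably among the animals scored as wild type. Even with a real insertion, these two primers could not separate heterozygotes from wild type. Adding a transposon primer fails too if homozygotes retain the normal band.

She should first run dark adults from her homozygous stock. Laboratories report mixed results, and her stock may differ, but a normal band there disqualifies the assay. It would not mean that e^1 is functional.

For the repeat, I recommend e^11, outcrossed for about six generations. It lacks roughly 500 bp and makes no detectable protein, despite elevated mRNA. She should map that deletion in her stock and flank it, so that a 1,000 bp wild-type product becomes about 500 bp. She must confirm that known heterozygotes give both bands, since the shorter can dominate.

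If e^1 is essential, she can sequence both parental stocks for a tightly linked polymorphism and validate it on known genotypes.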